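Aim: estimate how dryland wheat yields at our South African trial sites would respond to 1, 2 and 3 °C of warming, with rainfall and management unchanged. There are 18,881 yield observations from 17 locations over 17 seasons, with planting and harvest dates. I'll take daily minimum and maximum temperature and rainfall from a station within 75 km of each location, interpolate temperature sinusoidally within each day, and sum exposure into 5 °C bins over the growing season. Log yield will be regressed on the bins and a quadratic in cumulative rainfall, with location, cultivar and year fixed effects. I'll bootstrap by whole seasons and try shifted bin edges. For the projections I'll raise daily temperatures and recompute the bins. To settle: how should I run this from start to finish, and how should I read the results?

The information comes from at most 289 location-seasons, since plots within a trial share weather. After the fixed effects, the model compares each site's unusual seasons with that year's common pattern.

Stations differ from plots in elevation, exposure and rainfall. Location effects absorb average yield differences, but a constant temperature offset does not cancel exactly, because it moves hours between bins. An offset of one or two degrees mostly blurs thresholds, and matters less for projections made on the same station scale. Random error matters more once year effects remove shared weather, but halving the response would require noise roughly as variable as the remaining signal. Temperature anomalies are usually coherent over 75 km, so modest attenuation is likelier. Rainfall is patchier, and unmeasured drought could be credited to heat, but seasonal totals average out much storm-level error. Neither is likely to reverse a clear response.

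Season length also differs between comparisons. Warm seasons end earlier, so bins summed to actual harvest partly reflect crop development, while projections hold dates fixed. Refitting with a fixed, site-typical window from planting will show whether this matters.

The plan can proceed as designed. Check station gaps and elevations, correcting large offsets, then build the bins and pool sparse extremes. Fit the model, retaining all bins if season length varies, or dropping a reference bin for fixed windows. Add 1, 2 and 3 °C to both minima and maxima, recompute exposure, and multiply the bin changes by their coefficients. Convert each log change with 100 × (exp(change) − 1), then average across sites. Repeat within each season bootstrap, treating intervals from 17 seasons as approximate, and check shifted edges and nearer stations alone.

Expect losses that steepen with warming, driven mainly by the hottest bins. Read them as trial-site responses without adaptation or CO2 benefit, with 3 °C the most extrapolated.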